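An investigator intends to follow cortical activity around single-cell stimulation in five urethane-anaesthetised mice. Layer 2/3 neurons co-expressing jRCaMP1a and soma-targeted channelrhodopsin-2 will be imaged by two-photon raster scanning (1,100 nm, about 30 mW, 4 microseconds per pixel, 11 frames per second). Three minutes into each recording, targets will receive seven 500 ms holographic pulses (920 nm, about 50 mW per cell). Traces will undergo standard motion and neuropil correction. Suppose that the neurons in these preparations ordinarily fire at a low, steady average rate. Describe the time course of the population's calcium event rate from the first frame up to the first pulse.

The main thing that could shape your baseline is the imaging beam opening channelrhodopsin-2. If it did, firing would rise within the first few frames and stay elevated or partly relax as the channel desensitised. However, its two-photon excitation peaks near 920 nm and is very weak at 1,100 nm. At 4 microseconds per pixel, each soma also receives only roughly a millisecond or less of light per 91 ms frame, and the channels close in roughly 10–20 ms, so current cannot build between frames. Changing firing would take appreciable depolarisation, which is unlikely at 30 mW.

Heating or bleaching could instead cause a slow drift. At this power, warming should be around a degree or less, and modest bleaching would dim the traces without much changing event detection over three minutes. jRCaMP1a also lacks the pronounced photoswitching of some other red indicators.

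You should see a low, essentially flat event rate from the first frame to the first pulse, with no onset surge or progressive climb. Individual recordings will fluctuate with urethane slow waves, but those are not locked to the start of scanning and will average out. The three minutes should serve as a valid spontaneous baseline.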